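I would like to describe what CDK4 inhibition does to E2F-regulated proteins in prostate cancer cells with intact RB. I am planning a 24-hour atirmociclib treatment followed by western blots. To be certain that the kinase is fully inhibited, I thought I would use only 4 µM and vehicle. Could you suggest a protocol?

Add lower doses before committing. They suppress these proteins, whereas several rebound partway at 4 µM, which may reflect inhibition of other CDKs. Treat triplicates for 24 hours with vehicle, three lower doses and 4 µM. Split each between DNA staining and blots for phospho-RB, cyclin B1, FOXM1 and TK1. Run an RB-deficient line and a more selective inhibitor alongside, measuring growth too. If bands strengthen again, G2/M rises or the RB-deficient line slows, do your CDK4 work at a lower dose that gives G1 arrest with the markers suppressed.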